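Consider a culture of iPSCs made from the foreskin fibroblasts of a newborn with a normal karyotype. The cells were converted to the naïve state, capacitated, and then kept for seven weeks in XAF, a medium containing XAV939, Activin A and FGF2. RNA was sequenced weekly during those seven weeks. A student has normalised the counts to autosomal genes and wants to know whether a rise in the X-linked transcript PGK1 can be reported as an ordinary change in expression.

A gene's signal sums its copies: E = a(1 + nf), where a is the active X's output, n counts initially inactive X chromosomes, and f is their relative output.

In capacitated female cells, n = 1, so erosion raises f and mimics upregulation. Such cells belong in E8, which retains XIST better than XAF, with XIST and H3K27me3 domains monitored.

This donor is a karyotypically normal male, so n = 0 and E = a. Therefore E(late)/E(early) = a(late)/a(early). Calculate the usual fold change and report it as altered expression from the single X.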